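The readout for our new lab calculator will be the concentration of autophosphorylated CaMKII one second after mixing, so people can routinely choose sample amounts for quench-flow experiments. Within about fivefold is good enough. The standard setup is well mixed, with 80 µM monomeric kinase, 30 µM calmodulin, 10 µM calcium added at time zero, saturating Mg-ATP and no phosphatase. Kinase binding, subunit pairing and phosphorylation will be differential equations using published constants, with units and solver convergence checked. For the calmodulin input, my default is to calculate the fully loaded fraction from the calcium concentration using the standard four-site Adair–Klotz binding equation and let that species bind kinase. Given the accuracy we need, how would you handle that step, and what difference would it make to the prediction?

The numerical checks cover the integration, and saturating ATP and the absence of phosphatase simplify the chemistry reasonably. The calmodulin input needs closer inspection, because the Adair–Klotz equation takes free calcium, and calmodulin is a calcium buffer as well as an activator. Here, 120 µM of sites compete for 10 µM calcium.

Taking rough half-saturation values of 3 µM for the C-lobe and 12 µM for the N-lobe, entering 10 µM as free calcium gives about 10 µM fully loaded calmodulin. That is impossible, since the calcium supplied could fill at most 2.5 µM.

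The obvious repair is to solve for free calcium by mass balance. Before kinase binding, that gives a little over 1 µM free calcium and only about 0.05 µM fully loaded calmodulin, some two hundred times below the default. However, most of the calcium now sits on roughly 4 µM of calmodulin with only one lobe filled, which the model treats as inactive.

Could that pool safely be ignored? Partly loaded calmodulin binds kinase more weakly and supports slower phosphorylation, but it is nearly a hundred times more abundant, and 80 µM kinase drives even weak binding. The kinase also raises calmodulin's calcium affinity and slows calcium release, so loading cannot be calculated independently of kinase binding or assumed to equilibrate within a second. Because phosphorylation requires two activated subunits to pair, errors in the active pool can be roughly squared in the initial rate.

The default therefore probably overpredicts the product, while the mass-balanced version restricted to fully loaded calmodulin risks underpredicting it, potentially by orders of magnitude if that pool is held as a fixed input. The exact factors require running the model, but neither shortcut can be trusted within fivefold.

I would replace this step with differential equations for calcium binding to each lobe, on both free and kinase-bound calmodulin, conserving total calcium and allowing partly loaded complexes to pair and phosphorylate at their own rates.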